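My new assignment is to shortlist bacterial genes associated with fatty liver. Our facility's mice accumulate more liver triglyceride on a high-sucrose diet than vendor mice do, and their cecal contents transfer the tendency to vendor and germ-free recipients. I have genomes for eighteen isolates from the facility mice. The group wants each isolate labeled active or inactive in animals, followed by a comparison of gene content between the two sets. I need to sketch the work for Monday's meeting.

An isolate's effect can depend on which other bacteria are present, and whole cecal contents carry those neighbors along. Our transfers therefore don't tell me whether vendor or germ-free mice will respond to pure cultures. If I assign labels there, true drivers could land in the inactive set, and I would filter out the very genes we want.

I'll generate the labels in facility mice. First I need an antibiotic that abolishes the excess triglyceride and depletes the candidates while leaving possible partners, which I'll check by sequencing. Liver fat builds slowly, so suppression has to last through the whole diet period without the drug.

After withdrawal, each group gets one isolate daily for eight days, then the diet. Untreated and antibiotic-only facility mice get saline. I'll score each isolate as (isolate − antibiotic-only) / (untreated − antibiotic-only) and carry those scores into the genome comparison. A hit keeps its label even if it later fails in germ-free mice, and relatives each need their own test.

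The design has thin support beyond its original trait. Before trusting negatives, I'll confirm engraftment and check that the pooled collection restores liver fat.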